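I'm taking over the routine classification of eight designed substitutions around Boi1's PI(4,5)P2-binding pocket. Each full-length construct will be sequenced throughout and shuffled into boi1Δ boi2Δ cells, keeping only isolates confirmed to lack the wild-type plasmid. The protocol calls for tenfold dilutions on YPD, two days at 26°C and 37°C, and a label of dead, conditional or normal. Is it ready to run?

Leftover wild-type BOI1 is what most people would ask about, and the confirmed plasmid loss deals with that.

What catches my eye is the label "normal", which would cover eleven degrees on the strength of two readings. Filling in a gap like that is risky whenever one variable drives opposing effects. Harm may win partway along, only to be overtaken by help further on.

Warmth could do both here, undermining a mutant pocket while supplying more PI(4,5)P2 to occupy it. I can't tell from that which effect wins for any of my eight. But any error would flatter the protein: a conditional allele would be filed as normal, and nobody would look at it again.

A few Boi1 alleles in this region do fail at 35°C while growing at 37°C, whether or not the lipid is the reason, so the protocol needs amending. All eight will go beside wild type at 26, 30, 35 and 37°C, in incubators I've measured myself. I'll repeat anything that improves with heat, record growth at all four temperatures, and assign each conditional allele the restrictive temperature at which it does worst.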